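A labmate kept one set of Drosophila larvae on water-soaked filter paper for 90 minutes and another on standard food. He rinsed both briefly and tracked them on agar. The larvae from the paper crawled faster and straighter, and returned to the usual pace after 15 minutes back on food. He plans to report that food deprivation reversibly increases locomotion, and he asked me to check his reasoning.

He should report the result as planned, showing the fed, starved and refed speeds together. Thirst becomes a competing explanation when larvae are deprived on something concentrated, such as 20% sucrose, which draws water out of them. His larvae spent the whole period on plain water, so an added rehydration step would only give them what they already had. He removed food, saw crawling change, and reversed that same change by returning food. This supports his claim about food deprivation, which rightly does not single out any one nutrient.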